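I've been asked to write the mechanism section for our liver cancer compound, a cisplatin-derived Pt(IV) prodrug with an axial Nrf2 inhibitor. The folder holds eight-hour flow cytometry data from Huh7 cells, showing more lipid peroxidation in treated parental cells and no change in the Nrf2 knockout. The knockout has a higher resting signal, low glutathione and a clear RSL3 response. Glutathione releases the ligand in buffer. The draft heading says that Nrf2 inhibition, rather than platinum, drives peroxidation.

That heading assumes both lines saw the same amount of active drug. Did they? Both payloads come off only on reduction. Losing Nrf2 can lower SLC7A11, and restricted cystine import can slow Pt(IV) reduction, so our knockout might be holding mostly intact prodrug. Its resting signal could be high either way, and RSL3 merely rules out a ceiling.

Nor can I take low glutathione as proof of poor activation. Protein cysteines are the main reductant for at least one Pt(IV) compound, and our buffer result doesn't identify what acts inside cells. The literature is divided, so I'll check ours by depleting parental glutathione with buthionine sulfoximine and measuring uptake and release.

First, I'll give both lines vehicle, prodrug, free cisplatin, free ligand, and cisplatin plus ligand at matched doses. Ligand-free Pt(IV) won't do, as it needs reducing too. A knockout response to cisplatin but not prodrug would hint at poor uptake or activation. If ligand alone suppresses Nrf2 targets without peroxidation, it may be a platinum sensitizer.

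Second, for context, I'll record absolute glutathione with and without treatment, work out depletion as 1 − treated/vehicle, and list peroxidation baselines with the fold changes.

Third comes the measurement that decides it. In each genotype I need total cellular platinum for uptake, and LC-MS of intact prodrug and freed ligand for release. I'll sample at 2, 8, 24 and 48 hours, since activation might just be late. If uptake matches but release lags, activation is impaired and the knockout can't justify our heading. If both match, then with our headroom the lost response supports target dependence.

Fourth, I'll test Nrf2-overexpressing cells, where activation shouldn't be starved. A smaller but surviving response would suggest partial dependence.

For now, my heading will read, "The eight-hour peroxidation response is absent in Nrf2-knockout cells."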